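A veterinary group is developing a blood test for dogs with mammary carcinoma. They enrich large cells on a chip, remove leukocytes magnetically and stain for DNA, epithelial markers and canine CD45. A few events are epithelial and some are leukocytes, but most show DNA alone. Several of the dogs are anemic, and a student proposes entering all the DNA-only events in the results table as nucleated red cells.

**1. What else could these events be, and why would they survive enrichment?**

Many could be bare nuclei. These are large enough to be collected but have no surface antigens for beads or antibodies to bind. They can considerably outnumber erythroblasts, so even in anemic dogs a negative stain cannot establish red cell identity.

**2. How should the group tell them apart?**

They should add fluorescent concanavalin A, which labels the nuclear envelope, after titrating it on whole canine cells and isolated nuclei. They also need dog-validated leukocyte, erythroid and megakaryocyte markers. An epithelial-negative event is a bare nucleus when it is lectin-positive and negative for all three lineages. An erythroblast must carry the erythroid marker alone. Ambiguous events stay unclassified.

**3. How can they judge the answer?**

They should confirm missing cytoplasm in brightfield, run healthy dog blood identically, and divide the four classes' total by all DNA-positive, epithelial-negative events. Coverage above 90% is plausible, but that expectation comes from sparse human evidence, and an anemic dog may really have many erythroblasts.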